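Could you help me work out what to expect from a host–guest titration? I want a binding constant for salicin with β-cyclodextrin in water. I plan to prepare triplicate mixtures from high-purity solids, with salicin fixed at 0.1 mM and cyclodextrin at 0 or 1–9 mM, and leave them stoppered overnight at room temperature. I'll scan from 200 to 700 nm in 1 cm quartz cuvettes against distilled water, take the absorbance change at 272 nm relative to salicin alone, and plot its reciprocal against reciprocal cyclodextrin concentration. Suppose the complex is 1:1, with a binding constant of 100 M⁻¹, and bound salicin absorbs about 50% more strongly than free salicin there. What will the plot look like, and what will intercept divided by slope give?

The Benesi–Hildebrand method was developed for iodine complexes with aromatic hydrocarbons, where a partner in large excess produces a strong new absorption. It relies on the free titrant concentration being close to the total, and on the absorbance change coming from the complex.

The first condition holds here. At 1 mM cyclodextrin, about 9% of the salicin is bound, consuming under 1% of the host. At 9 mM, about 47% is bound, and the host remains below its solubility of roughly 16 mM. Depletion is therefore negligible.

The second condition deserves sizing, because a water blank does not remove any cyclodextrin contribution and salicin absorbs fairly weakly. Taking a rough absorptivity of 1,000 M⁻¹ cm⁻¹, salicin alone reads about 0.10, and binding adds about 0.005 to 0.024 across the series. Cyclodextrin is a saturated carbohydrate with no chromophore at 272 nm, so any background must come from impurities or haze. A background of 0.002 at 9 mM would lower the apparent constant by about 10%, whereas halving it would take nearly 0.02. Clear solutions of high-purity material should lie toward the low end. Haze would show above 320 nm in the planned scans, and a reading of 9 mM host alone would reveal anything worth subtracting.

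The plot should therefore be a straight line with a positive slope and intercept, following 1/ΔA = 1/ΔAmax + 1/(KΔAmax[CD]). With ΔAmax roughly 0.05, the intercept is about 20 and the slope about 0.2 M. The points run from about 42 at 9 mM to 220 at 1 mM, where the small absorbance change makes them noisiest. Intercept divided by slope gives the binding constant, about 100 M⁻¹, or 0.1 mM⁻¹ if concentrations are plotted in millimolar.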